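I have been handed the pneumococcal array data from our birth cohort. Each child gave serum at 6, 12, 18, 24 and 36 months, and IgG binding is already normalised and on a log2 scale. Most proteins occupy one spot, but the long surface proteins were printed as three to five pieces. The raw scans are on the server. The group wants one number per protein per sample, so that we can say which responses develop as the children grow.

The long proteins have several spots each, and the question is about change, so how I combine those spots matters. My instinct is to take the brightest, which avoids diluting a localised response. But an immunodominant piece could already be at a biological plateau or the assay's ceiling by six months. If it stays on top while three others each climb two log2 units, the maximum moves by zero and the mean by 1.5. Checking whether the top piece switches between visits would falsely reassure me, because the same one would always win.

I need to find out whether the pieces move together.

1. For each child and protein, I will calculate the Pearson correlation across visits for every pair of pieces. Five visits give noisy correlations, so I will average over pairs and children.
2. I will compare these averages with those of proteins near background, flagging strongly bound proteins that do no better.
3. I will plot each piece against age and inspect the raw intensities for saturation. A high, flat piece above changing ones means masking. A lone unsaturated responder beside silent ones can keep the maximum, since averaging would dilute it.
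4. I will keep the bright piece, which may carry the strongest real response. If we can probe a spare array with unrelated human monoclonal antibodies, a lack of binding would argue against nonspecific capture.
5. Where there is masking, I will score the protein as (x₁ + … + xₖ)/k, using the log signals of all k pieces, the same ones at every age. Single spots keep their values.
6. I will compare trends from the mean, the maximum and the individual pieces. If the mean still looks nearly flat, I will also report the dominant region and the rest separately.

The evidence for this problem is narrow, and saturation is only a suspected cause. If our pieces rise in parallel, either score will do.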